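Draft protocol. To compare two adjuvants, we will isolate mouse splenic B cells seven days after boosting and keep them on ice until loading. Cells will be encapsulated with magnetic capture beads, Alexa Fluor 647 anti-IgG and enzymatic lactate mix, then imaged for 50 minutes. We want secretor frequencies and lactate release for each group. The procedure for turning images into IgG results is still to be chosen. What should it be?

Comments. Any calculation will lean on the reporter staying intact while it shares a space with live cells and a second reaction. Cells and reagents can jointly do damage that neither does alone, and when the damage varies with cell state, it can pass for a treatment effect.

With this mix, a substantial subset of B cells destroys the dye's fluorescence across the droplet, apparently by oxidation. The proportion varies with immunization, so your adjuvants could differ merely in how many cells remain measurable. Dropping the others silently would also understate lactate release. Score dye loss before secretion:

1. Run cells from each group with and without mix, imaging every ten minutes.
2. Track whole-droplet intensity separately from the bead ratio. Calculate loss as 100 × (first intensity − lowest subsequent intensity) / first intensity.
3. Flag losses above the median plus three standard deviations of occupied, mix-free droplets, and exclude tracking errors.
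4. In a diagnostic run only, add 10 mM N-acetylcysteine for 30 minutes beforehand and in the droplets. Flagging should return to baseline.
5. Report each group's flagged fraction, recording those cells' IgG as unmeasurable. If many fade, compare secretor frequencies using the mix-free runs.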